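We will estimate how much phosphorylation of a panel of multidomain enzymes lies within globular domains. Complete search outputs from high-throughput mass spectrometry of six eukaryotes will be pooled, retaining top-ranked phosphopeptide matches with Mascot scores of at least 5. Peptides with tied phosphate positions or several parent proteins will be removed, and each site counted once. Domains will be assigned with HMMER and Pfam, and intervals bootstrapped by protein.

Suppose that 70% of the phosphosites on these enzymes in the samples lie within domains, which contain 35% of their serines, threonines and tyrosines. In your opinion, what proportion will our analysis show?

Let's start with what a Mascot score of 5 admits. The score is minus ten times the log of a chance-match probability, and significance in a proteome-wide phosphopeptide search usually needs something around 25–40. Almost any spectrum can have a top-ranked match, and we are taking complete search outputs, so our cutoff lets in a great many wrong sequences. Removing tied positions and shared peptides helps little, because a wrong match can be unique and have one best phosphate position.

Counting each site once makes this worse. Real phosphopeptides are seen repeatedly and collapse to single entries, while false matches scatter and keep adding new ones. False sites could therefore easily be the majority of our final list.

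Would that error cancel between domains and the rest of the protein? It would only if false sites were distributed like real ones. Instead, they should roughly follow the available serines, threonines and tyrosines, putting 35% in domains against 70% for real sites. If a fraction f of our sites is false, we observe about 70 − 35f percent. With 5% false we would get 68%, with half false about 53%, and with 80% false 42%. Bootstrapping by protein just puts an interval around that biased value.

Domains and linkers also differ in how well their tryptic peptides are detected. That could move us either way, but we have no reason to expect it to offset a dilution this large.

We should expect roughly 40–50% within domains, well below the true 70%, with the exact figure depending on the unmeasured false fraction. A twofold enrichment would look weak or nearly absent. Before pooling, we should use target-decoy searches and require confident localisation, then control the false discovery rate at about 1% on the pooled unique sites. As we raise the score cutoff, the domain proportion should climb and level off nearer 70%.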